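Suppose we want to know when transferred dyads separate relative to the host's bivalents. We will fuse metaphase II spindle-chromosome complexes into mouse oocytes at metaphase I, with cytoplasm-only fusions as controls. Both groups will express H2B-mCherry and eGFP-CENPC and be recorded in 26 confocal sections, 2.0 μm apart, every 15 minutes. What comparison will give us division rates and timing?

The fraction dividing in a movie is the fraction that would divide anyway, multiplied by a factor for the effect of recording. A comparison between filmed groups becomes misleading when those factors differ, and widespread stalling is the cue to measure them.

That concern arises with germinal-vesicle hosts. After receiving this complex, most fail to enter anaphase while being imaged, although the arrest is absent without imaging.

Here the hosts are at metaphase I. Under these settings they divide well and on schedule, as their controls do. Recording therefore leaves no substantial arrest to explain, and matched filmed controls are sufficient.

For each group, calculate the division rate as oocytes entering anaphase divided by oocytes followed. Measure the time from fusion to anaphase onset, and compare the groups within each batch. In each recipient, subtract the frame number at which bivalents separate from that at which dyads separate, then multiply by 15 to get the offset in minutes, at one-frame resolution. Film both groups as planned.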